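A fish immunologist would naturally expect an absorbent to give back whatever it soaks up. I've been reading that with salmon mucus it doesn't: wipes lose the immune protein C5, gauze loses IgM antibody, and cotton loses both, probably by binding them. I take from this that any fibrous material may keep some protein, and that I can't easily guess which.

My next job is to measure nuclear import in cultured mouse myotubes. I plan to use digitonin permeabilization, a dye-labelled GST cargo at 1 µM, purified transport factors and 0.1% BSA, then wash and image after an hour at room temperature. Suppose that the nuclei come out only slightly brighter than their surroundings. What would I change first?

I'll be soaking a dense mat of filaments in protein and trusting it to rinse clean. With that much surface, weak binding can hold back a good deal. The myotube's insoluble interior is my gauze, except that I photograph the gauze instead of assaying what drains out. Retention would therefore raise my cytoplasmic reading, and I might decide that muscle nuclei import badly. I can look for it by adding cargo without receptors or energy.

I can't shop for another absorbent, so I must change the liquid. In permeabilized human cells, cargo sticks to cytoplasmic remnants, and 0.01% Triton X-100 can reduce this a little better than 1% BSA while nuclei go on importing and excluding antibodies. For myotubes and labelled cargo, that is only a lead. I'll image no blocker, 1% BSA and 0.01% Triton at identical settings, then keep the lowest-background condition in which nuclei exclude both an antibody and a cargo-sized dextran.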